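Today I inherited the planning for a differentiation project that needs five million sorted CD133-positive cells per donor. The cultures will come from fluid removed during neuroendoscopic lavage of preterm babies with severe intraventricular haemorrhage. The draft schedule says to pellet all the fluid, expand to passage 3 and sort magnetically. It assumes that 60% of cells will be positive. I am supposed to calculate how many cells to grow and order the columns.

Before I calculate anything, that 60% needs the right starting material. It applies to cultures of the undiluted, bloody cerebrospinal fluid taken before flushing begins. Lavage cultures run closer to a quarter positive, so pelleting everything together would probably leave us short on sorting day.

I will rewrite the first step so that the surgeon hands over the pre-irrigation syringe separately and we establish the production culture from that alone. Any washings we save will be an independent reserve.

The number of cells to grow is the target divided by the product of the positive fraction and the sorting recovery. Using one half as a placeholder for recovery, I need 5 million / (0.6 × 0.5), or about 17 million cells. At a quarter positive, I would need 40 million.

These fractions are rough, come from little evidence and say nothing about the total yield from either source. I will measure CD133 in each donor's main and reserve cultures, and test our recovery, before fixing the sorting date and column order.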